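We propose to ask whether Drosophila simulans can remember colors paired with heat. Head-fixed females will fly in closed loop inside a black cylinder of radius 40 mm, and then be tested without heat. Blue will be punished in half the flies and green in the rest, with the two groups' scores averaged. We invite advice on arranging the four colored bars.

An innate color bias is the obvious objection, but your reciprocal groups take care of it. What remains open is where the cue will sit on an immobilized eye. Animals may respond to a stimulus across much of the visual field while showing memory for it over a narrower range, so an arbitrary layout can pass for an inability to learn.

In D. melanogaster on black, color bars at or below eye level can give almost no memory, although discrimination and heat avoidance persist. Bars about 20° higher than eye level work best. The mechanism is unknown, and I can only suspect that simulans behaves alike. If it does, a ring of bars at the horizon would understate the species' ability.

Start with centers 20° above the eye's equator and 90° apart, making each bar 40° wide, with edges 7.0 and 23.1 mm above the eye. Level each head under a scaled eyepiece. To settle whether the angle transfers, pilot separate flies at 10° intervals from −20° to +30°. Compare their heat-off preference with a Kruskal-Wallis test, and verify the chosen elevation in a fresh group.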